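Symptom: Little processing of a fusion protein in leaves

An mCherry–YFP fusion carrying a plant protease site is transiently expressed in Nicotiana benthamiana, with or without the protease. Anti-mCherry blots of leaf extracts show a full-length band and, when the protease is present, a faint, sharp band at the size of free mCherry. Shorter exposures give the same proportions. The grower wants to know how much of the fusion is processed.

Possible cause: Processing may be much better than it looks. A blot can under-detect free mCherry relative to the fusion, making cleavage appear several times lower than it is. Changing the exposure cannot reveal this.

What to do: Probe the same extracts with anti-GFP to see the YFP half. Calculate P/(P + U) for each antibody, with P the product signal and U the full-length signal. Different answers indicate bias, although similarly sized fragments can agree because both are lost.

To correct the ratio, put equal amounts of completely cut and uncut fusion on one membrane. Divide the cut product's signal by the uncut signal to get k, then use P/(P + kU). Confirm with a transfer-free measurement, such as FRET loss scaled between cut and uncut controls.

If you cannot check: Report only the product's share of signal, noting that cleavage may be far greater. The effect has been characterized under few conditions, so measure k in your leaf extracts before blaming the protease.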